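How much can you cure in an animal that your control has already half cured? Give infected mice the solvents DMSO and polyethylene glycol, and bacterial counts and inflammation can fall. Whatever drug you dissolve in them has less opportunity to shine.

Or try preventing collapses in narcoleptic mice. Just fitting a tube into the brainstem and running in vehicle can make collapses rare, for reasons still unsettled. Once again, setting up the control has spent the range you needed.

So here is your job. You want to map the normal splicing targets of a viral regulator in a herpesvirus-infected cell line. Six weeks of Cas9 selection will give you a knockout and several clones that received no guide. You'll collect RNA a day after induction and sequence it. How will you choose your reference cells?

Think of selection as the surgery, and the regulator as the thing you need plenty of before taking it away. Start low, and you may detect only the most sensitive targets and wrongly clear the rest.

Selected controls can indeed start far below parental expression, even with a visible band and working lytic replication. We know that from one line, and we don't know why. So before believing any null, induce your clones beside parental cells and quantify the protein against a parental dilution series. Take controls near the parental level, and sequence the parents too. If every clone is low, restore the protein in the knockout at graded doses that reach the parental amount.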